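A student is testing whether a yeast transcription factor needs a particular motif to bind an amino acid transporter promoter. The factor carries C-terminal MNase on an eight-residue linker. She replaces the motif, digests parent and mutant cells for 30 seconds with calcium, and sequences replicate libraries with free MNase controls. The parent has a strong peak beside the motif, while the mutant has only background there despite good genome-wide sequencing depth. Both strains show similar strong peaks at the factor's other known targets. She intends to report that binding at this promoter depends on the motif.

**1. Strong peaks persist at the other targets in both strains. What does that establish?**

It establishes that this fusion reaches and cuts DNA, including in the very samples that lack the promoter peak. The parent also shows that it can cut at this particular promoter.

**2. When would an eight-residue linker be a concern, and is it one here?**

A short linker can be a problem when the tagged terminus is held far from DNA, apparently leaving the nuclease out of reach. That is why about 33 residues is the default for new fusions. Such a failure would remove specific cutting throughout the genome, in parent and mutant alike. Some proteins work well with short linkers, and this is evidently one of them, so no retagging is needed.

**3. How should she finish the analysis?**

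She should proceed as usual, multiplying per-base end counts by genome size divided by mapped fragments and subtracting the equally normalised free MNase signal. She can then compare the promoter across replicates, using the other targets as internal controls, and report that detectable binding there depends on the motif.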